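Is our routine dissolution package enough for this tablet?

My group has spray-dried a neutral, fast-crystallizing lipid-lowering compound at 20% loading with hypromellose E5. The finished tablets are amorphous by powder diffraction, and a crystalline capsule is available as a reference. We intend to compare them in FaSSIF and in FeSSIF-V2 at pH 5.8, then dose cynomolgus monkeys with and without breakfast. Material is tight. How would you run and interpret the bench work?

Go ahead with the two standard media you have chosen. Extra fed media at other pH values are unlikely to repay the material.

They would be needed for an enteric carrier such as HPMCAS-HF. That polymer can perform well at pH 5.8 but remain largely undissolved at 5.0–5.5, which a fed monkey's intestine can reach. Drug may crystallize inside the wet solid, so a single fed medium can miss a risk of reduced and greatly delayed exposure. Despite the similar name, your hypromellose lacks the acidic succinate groups responsible for that behavior. It dissolves much the same way across pH 5–6, and your compound is neutral too.

I would run the work as follows.

1. Equilibrate excess crystalline drug in each medium at 37 °C and assay the liquid to obtain its solubility, Cs.
2. Set up tablets and reference capsules in triplicate, with a drug load of at least twice Cs. A smaller load leaves little room to see the dispersion's advantage.
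3. Sample over five hours at 75 rpm, removing solids before assay. Keep the stirring moderate, because hypromellose can gel and you want to see that if it happens.
4. Pass a separate set through gastric medium first to check that the advantage survives the stomach.
5. Divide each concentration by the matching Cs. Ratios that stay above 1 show sustained supersaturation. If they fall or never rise, look for crystals in the solids under a microscope.
6. If both media show sustained supersaturation, report that you see no release problem under fed conditions, and move on to the crossover with both products.

Breakfast can still slow gastric emptying or improve solubilization, so take the actual size of the food effect from the plasma curves. For the bench prediction, you can read your pH 5.8 result in the ordinary way.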